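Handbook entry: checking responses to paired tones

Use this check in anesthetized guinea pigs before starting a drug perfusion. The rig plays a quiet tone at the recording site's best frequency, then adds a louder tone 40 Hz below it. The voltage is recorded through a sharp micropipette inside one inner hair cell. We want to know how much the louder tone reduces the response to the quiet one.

1. Confirm a stable resting potential, because it shows that the tip remains inside the cell. Close tones yield small differences at the round window, where currents from many differently phased cells cancel. This pipette measures one cell, so that problem does not arise.

2. Keep the 40-Hz spacing, since there is no cancellation to escape by raising the louder tone an octave.

3. At the quiet tone's frequency, report 20 × log10(single-tone amplitude / paired-tone amplitude). This directly measures suppression of that cell's response.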